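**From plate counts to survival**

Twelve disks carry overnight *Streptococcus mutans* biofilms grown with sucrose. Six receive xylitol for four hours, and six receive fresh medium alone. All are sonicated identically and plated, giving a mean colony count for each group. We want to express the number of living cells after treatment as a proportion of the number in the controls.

Each viable particle yields one colony. With N living cells averaging m per particle, the count is C = N/m. Therefore:

C(treated)/C(control) = true proportion × m(control)/m(treated).

Xylitol can raise m by making biofilms resist sonication, apparently through lectin binding to matrix. If m tripled, unchanged cell numbers would look like two-thirds killing.

The ratio is therefore valid only when m matches, which identical sonication does not guarantee. Increase sonication until the most resistant group just yields singles and pairs, check that controls remain fully viable, and apply that duration to every disk.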